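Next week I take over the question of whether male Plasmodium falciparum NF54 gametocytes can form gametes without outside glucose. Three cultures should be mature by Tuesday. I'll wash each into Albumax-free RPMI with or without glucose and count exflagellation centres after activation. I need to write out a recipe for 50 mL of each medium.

Leaving serum out looks cleanest, but it makes even glucose-fed controls erratic, presumably through loss of some other serum ingredient. Keeping 10% gives full exflagellation without any added glucose, so that tells me nothing.

At 0.1%, I get the full response with glucose and none without. The serum adds around 5 µM glucose, whereas half-maximal exflagellation takes about 100 µM.

I'll put 50 µL human serum in each 50 mL of glucose-free RPMI, add 100 mg glucose to one bottle, and use these for every wash and for activation.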